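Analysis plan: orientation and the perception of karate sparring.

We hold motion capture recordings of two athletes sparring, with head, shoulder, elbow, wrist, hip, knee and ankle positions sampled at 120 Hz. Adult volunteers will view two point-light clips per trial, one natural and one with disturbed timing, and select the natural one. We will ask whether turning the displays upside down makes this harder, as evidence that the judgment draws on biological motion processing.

The primary condition will desynchronize the joints inside each limb. This decision largely determines whether we can detect an inversion cost. Moving complete limbs against one another might seem the better test of whole-body perception, but it produces similar thresholds in both orientations. The likely reason is that both alternatives still look human and suffer equally from inversion.

Stimuli will be prepared as follows.

1. For intact and scrambled figures alike, we will remove the head and randomly select three limbs of three joints each.
2. We will choose a segment of S = 1.5 seconds independently of the target segment, leaving spare recording at both ends.
3. Strength will be k = (W − S)/S, where W is the window containing all shifted segments. Three offsets will be drawn uniformly between −kS/2 and +kS/2.
4. Every limb will receive those same three offsets, one per joint, in a fresh random order. Each joint will appear at its recorded position for time t plus its offset.
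5. To discourage dot tracking, half the trajectories will be visible at once, with dots reassigned asynchronously after 120 milliseconds.
6. Inverted trials will have both alternatives inverted.

A control condition will give each whole limb one of the three offsets, matching the total perturbation. Both conditions will use the full duration, since whole-limb discrimination needs over twice the viewing time.

We will run separate staircases on k for each scheme and orientation, fit 75 percent correct thresholds, and compute each observer's inverted-to-upright ratio. We predict about two in the primary condition and about one in the control, with similar inverted thresholds. If the schemes still differ when inverted, we will look for low-level cues or unmatched scrambling.

These predictions rest on limited evidence from two-person fighting displays with short-lived dots. Any extension to solo actors, walking or continuous dots will begin with a pilot of both schemes.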